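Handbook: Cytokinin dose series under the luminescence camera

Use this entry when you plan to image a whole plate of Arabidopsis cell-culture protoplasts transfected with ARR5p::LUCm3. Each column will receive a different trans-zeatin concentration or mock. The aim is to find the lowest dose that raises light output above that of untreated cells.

Most people would first leave the cells overnight to give the camera more light. The wells do get brighter, but most of the response relative to background disappears, so effective doses can look inactive.

1. Transfect in the morning at about 25°C, so that imaging starts that day.
2. Include a type-B response regulator positive control, because the reporter alone responds weakly. Balance DNA with empty vector, since extra plasmid lowers output.
3. Wash, then rest for 6 hours. This is the critical step, as it trades some brightness for clearer induction.
4. Spread at least two independent transfections over four or more wells per dose and mock, so that noise can be estimated.
5. Add D-luciferin to 200 µM and image for an hour to verify matching baselines.
6. Dose, including 1 µM as a reference, and immediately image for up to 10 hours to capture the response.
7. Integrate each post-dose curve. Report treated/mock and treated minus mock to show both relative and absolute gain.

If the images are dim, lengthen the exposure and keep the 6-hour rest.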